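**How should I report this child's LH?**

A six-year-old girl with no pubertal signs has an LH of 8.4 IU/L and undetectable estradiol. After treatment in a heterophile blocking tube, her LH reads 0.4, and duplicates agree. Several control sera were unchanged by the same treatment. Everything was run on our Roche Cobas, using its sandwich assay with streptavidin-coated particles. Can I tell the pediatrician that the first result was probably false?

**Best answer:** Yes, report probable heterophile interference and withdraw the original value. A large, repeatable fall after blocking, with stable controls and a clinical picture that fits low LH, supports the ordinary interpretation.

The tubes are known to mislead on Beckman Access/DxI LH. There, most sera change little, but a notable minority rise spuriously by about 2- to 40-fold, so laboratories must allow for unpredictable high values. The suspected cause is the blocker's mouse antibodies interacting with goat anti-mouse complexes on the particles. Your measurements were made on a Cobas, whose particles use streptavidin, so that component is absent. Roche LH normally changes very little with tube treatment, just as your controls show.

Finish your usual procedure. The decrease is (8.4 − 0.4)/8.4, or about 95%, far beyond analytical variation. Record both readings and the control results, and explain that blocking may not yield an exact concentration. If the pediatrician needs a firm number, send untreated serum for another method. Add a note to her record, because the antibodies could affect other immunoassays.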